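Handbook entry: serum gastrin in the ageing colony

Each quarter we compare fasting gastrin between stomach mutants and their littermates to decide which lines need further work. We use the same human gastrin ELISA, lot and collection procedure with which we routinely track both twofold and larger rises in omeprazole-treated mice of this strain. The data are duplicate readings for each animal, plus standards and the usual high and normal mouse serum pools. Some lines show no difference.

These readings arise from antibody binding, so a human kit untested against high-gastrin mice can give false negatives. Ours already resolves modest rises in mice under our conditions, so the ordinary procedure applies.

1. Confirm that the standards and both pools are in range, because any individual plate can fail.
2. Average the duplicates and take natural logarithms, because each mouse is one observation and concentrations are skewed.
3. Exponentiate the group difference and its Welch limits to obtain a fold change.
4. Report null results with their intervals, since further validation is unnecessary.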